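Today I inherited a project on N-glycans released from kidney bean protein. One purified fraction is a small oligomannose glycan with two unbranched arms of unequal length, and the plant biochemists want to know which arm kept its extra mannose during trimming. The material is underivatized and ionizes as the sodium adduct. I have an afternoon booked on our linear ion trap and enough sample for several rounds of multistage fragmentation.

I need the branching mannose at the reducing end, because that is where most cross-ring cleavage occurs. It must carry only the long arm, since a residue that is still branched shows little of the simple losses. That means two cuts: one removes the core GlcNAc residues to make a C ion, and the other removes the short arm.

The order matters most, so it goes in every filename. With the core cut last, a 1→6 linkage should lose 60, 90 and 120 Da at about 5 : 3.5±1 : 1±0.5. With the 3-arm cut last, I should expect about 4 : 6±1 : 1±0.5 from the very same linkage. If I went by the biggest peak, I would report the wrong arm. If I subtracted the first pattern from the second, I would report a fictitious 1→3 share of nearly a third.

I will begin with a known standard, using helium and 30–40% normalized collision energy. The evidence for the order effect is slim, and I want to see it on our trap.

For the bean fraction, I will remove the core, remove the short arm, fragment the product and record the three losses. Then I will go back to the intact glycan and swap the cuts. For each route, I will divide the 90 Da loss by the 60 Da loss.

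A drop from around 1.5 to around 0.7 would put the extra mannose on the 6-arm. I will choose the 3-arm only if the 90 Da loss is at least five times both the others. A value above the route's range but below that threshold would make me suspect a mixture.

All these mannoses weigh the same, so I must also consider whether an isobaric fragment with another linkage is being isolated too. If so, I will disregard the loss it supplies. My report will name the main isomer and say that a minor one remains possible.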